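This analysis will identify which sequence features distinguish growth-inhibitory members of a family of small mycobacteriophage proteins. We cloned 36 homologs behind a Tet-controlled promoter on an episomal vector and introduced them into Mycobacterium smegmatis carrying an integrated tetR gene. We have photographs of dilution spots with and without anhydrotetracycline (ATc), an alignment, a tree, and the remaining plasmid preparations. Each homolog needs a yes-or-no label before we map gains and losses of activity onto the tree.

Labels will not be assigned from the photographs alone. ATc may leave enough repression to keep an inhibitor below its effective level, creating a false loss of activity on the tree.

We will first electroporate equal amounts of all 36 plasmids into one batch of cells lacking TetR, alongside empty vector, a known inhibitor, and a no-DNA control. The same preparations will go into TetR cells without ATc to verify DNA quality. Relative efficiency will be colonies per microgram divided by the empty vector value in the same host.

Inhibitors should fall roughly a thousandfold or more, whereas tenfold is unconvincing. We will start with a cutoff of 0.01. Because its support is narrow, we will adjust it to the scatter among independent repeats and retest borderline constructs.

A reproducible positive in either assay will count as inhibitory. Homologs that transform and grow normally without TetR and tolerate induction will be labeled non-inhibitory at the expression achieved, once promoter and insert are sequenced from repressor-free colonies. Before interpreting any key loss, we will compare tagged protein with a known inhibitor by Western blot.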